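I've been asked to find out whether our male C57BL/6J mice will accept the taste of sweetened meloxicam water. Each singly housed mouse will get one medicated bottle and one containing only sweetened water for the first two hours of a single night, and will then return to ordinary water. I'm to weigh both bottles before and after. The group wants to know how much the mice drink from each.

Do I need blood samples too? I would if this were meant to provide days of analgesia. At about 20 mg/kg/day, this strain drops below the estimated therapeutic range late in the light phase despite adequate intake, and five days inflames the gut. But these mice get one two-hour session, and nobody is relying on it for pain relief. The question is consumption, which bottle weights answer directly. I'll balance left and right positions, correct for drips using an empty cage, and run the test as planned.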